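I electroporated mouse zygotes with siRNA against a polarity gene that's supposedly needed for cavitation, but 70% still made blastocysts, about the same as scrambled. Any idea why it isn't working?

My best bet is maternal protein. Many polarity proteins are stockpiled in the oocyte and can last through cavitation even when the siRNA destroys the transcript. I'd consider these causes in order:

1. The protein persists. Trim-Away can remove it if you have a specific antibody. Otherwise, use a dominant negative or an oocyte deletion with Zp3-Cre. Zygotic CRISPR won't clear the maternal pool.
2. The knockdown is weak. Check delivery with fluorescent siRNA, making sure it reaches the cytoplasm, and test two or three independent duplexes. If uptake is poor, thin the zona briefly with acid Tyrode's or microinject at about 20 µM.
3. A paralog compensates, as can happen with Prkci and Prkcz. Target both together.
4. The phenotype is subtle. A single late count misses delayed or collapsing cavities, so score repeatedly from E3.25 to E4.5.

To separate these in one run, collect pools of 10 to 20 embryos for qPCR at the eight-cell stage, and immunostain siblings as morulae alongside scrambled controls. If the mRNA falls by less than about 70%, improve the knockdown. Low mRNA with normal staining points to persistent protein. If both are gone, look at redundancy and check ZO-1, YAP and CDX2.

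Include Tead4 siRNA as a positive control, since it should block cavitation if your delivery works.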